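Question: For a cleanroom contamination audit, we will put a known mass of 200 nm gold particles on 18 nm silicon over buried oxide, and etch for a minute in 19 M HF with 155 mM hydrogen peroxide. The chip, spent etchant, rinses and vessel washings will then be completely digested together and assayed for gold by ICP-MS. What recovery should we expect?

Best answer: Most people would worry about particles washing off, but you are keeping every rinse.

What caught my eye was the generous supply of the reagent driving the etch. Forcing a reaction can divert it into making the wrong structure, and that applies to your film. Although the bath is HF-rich, this much peroxide makes large gold particles run sideways and carve slits, probably because they cannot descend through the oxide. Someone wanting round pores would need about 20 mM, with the HF still concentrated.

For that to bias a result, however, the measurement must depend on the shape of the openings or on where the particles end up. Yours pools everything. A particle contributes the same mass whether it sits still, travels a micrometer or floats away.

You may well make slits, but expect essentially 100% recovery, within the ordinary error of your digestion and assay. Run the audit with the bath as written.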